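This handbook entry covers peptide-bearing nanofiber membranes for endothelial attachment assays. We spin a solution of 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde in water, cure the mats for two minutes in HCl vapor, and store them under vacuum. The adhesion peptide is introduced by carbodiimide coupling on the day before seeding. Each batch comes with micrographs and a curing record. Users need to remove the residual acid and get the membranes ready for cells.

When peptide is blended into the spinning solution, an initial water wash leaches it out, and the first soak must be 1 M NaOH for 12 hours. These mats contain no peptide when they are washed, and they receive it covalently afterward. Ordinary washing is therefore correct.

1. Wash the cured mats in several changes of water until the pH matches that of the fresh water. This removes acid that would disturb coupling.
2. Equilibrate them in coupling buffer free of competing amines and carboxylates, then couple the peptide as usual.
3. Rinse thoroughly, because leftover reagents can harm cells and free peptide competes for their receptors.
4. Mount and sterilize the membranes, then condition them in medium so that cells meet a normal pH. Test extracts from new batches for cytotoxicity.
5. Seed alongside mock-coupled membranes, since the chemistry alone may change adhesion.
6. After a few hours, shake at 50 rpm for 10 minutes and count attached and floating cells. Shaking separates firm attachment from the weak sticking seen on plain PVA.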